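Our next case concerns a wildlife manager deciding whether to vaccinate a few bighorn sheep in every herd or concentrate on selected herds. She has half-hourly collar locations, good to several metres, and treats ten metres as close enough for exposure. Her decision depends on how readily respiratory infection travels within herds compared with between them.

Her answer is only as good as her contact rates. Interpolating each track reveals rare meetings between herds, but separate smoothing can pull herd-mates apart, erasing more contacts than it adds. Spread within herds would then look too slow. She should predict every minute, score each half hour once if any minute is close, and compare daily rates with raw rates pair by pair. Even that lenient scoring can lose contacts. Where herd-mates' rates fall, she should report both and check whether her vaccination choice holds under each.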